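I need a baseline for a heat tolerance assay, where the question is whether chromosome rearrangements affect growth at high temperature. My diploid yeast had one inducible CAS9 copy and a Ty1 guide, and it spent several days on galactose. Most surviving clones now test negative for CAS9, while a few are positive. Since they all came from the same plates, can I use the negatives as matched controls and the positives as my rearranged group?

No, because both groups are likely to be rearranged, which could hide a real effect. Your negatives probably lost CAS9 as a consequence of cutting, and they keep whatever changes they had acquired by then. Expect survivors to average around three alterations, much like cells induced for only a few hours.

Use the uninduced parent without the guide as your baseline. Clear the guide plasmid from the survivors, sequence them and group them by their actual rearrangements, flagging the event that removed CAS9 as selected. Sequencing will also check that average, which rests on little evidence.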